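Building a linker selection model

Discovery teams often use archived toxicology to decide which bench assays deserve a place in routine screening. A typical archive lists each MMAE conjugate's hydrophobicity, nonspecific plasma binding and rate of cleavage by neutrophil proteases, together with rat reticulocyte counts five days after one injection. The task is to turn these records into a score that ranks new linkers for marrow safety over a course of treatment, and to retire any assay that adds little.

The outcome must be checked before any model is fitted. Day 5 counts capture acute injury, which appears to track hydrophobicity. A regression on them may give cleavage almost no weight, because its contribution seems to emerge cumulatively. The team would then discard an assay relevant to repeated treatment.

Use the archive for an acute score only, and obtain a separate late outcome. Choose hydrophilic cleavable and resistant pairs matched for nontargeting antibody, loading, hydrophobicity and exposure. With about four drugs per antibody, dose groups of five or six rats at 10 mg/kg intravenously on days 1, 8, 15 and 22, including vehicle controls. More hydrophobic pairs may require less. Record predose neutrophils and reticulocytes on days 8 and 22, then final counts and sternal and femoral cellularity on day 29.

Evaluate the cleavage assay against the differences within pairs on days 22 to 29. Late separation confirmed histologically argues for retaining it. Because the division into two mechanisms remains provisional, examine several pairs before fixing weights, and do not extend the score to other payloads untested.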